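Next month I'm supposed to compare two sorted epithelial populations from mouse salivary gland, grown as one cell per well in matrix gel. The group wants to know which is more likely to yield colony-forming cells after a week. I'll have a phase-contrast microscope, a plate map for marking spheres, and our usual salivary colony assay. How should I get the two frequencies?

Most people would count spheres. But in adult mouse mammary cultures, inspection misses about half the CD61+ luminal wells with colony-forming cells and few basal ones, distorting the ranking.

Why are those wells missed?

The cause is unsettled. The clones may be too small to see, or the wells may hold undivided or dispersed cells.

Whether salivary cells behave similarly is unknown, so I'll score pilot wells from both populations and replate each, including empty-looking ones. If the readouts agree closely in both, I'll count spheres. If misses change the comparison, I'll measure frequency by replating, reporting output per clone separately.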